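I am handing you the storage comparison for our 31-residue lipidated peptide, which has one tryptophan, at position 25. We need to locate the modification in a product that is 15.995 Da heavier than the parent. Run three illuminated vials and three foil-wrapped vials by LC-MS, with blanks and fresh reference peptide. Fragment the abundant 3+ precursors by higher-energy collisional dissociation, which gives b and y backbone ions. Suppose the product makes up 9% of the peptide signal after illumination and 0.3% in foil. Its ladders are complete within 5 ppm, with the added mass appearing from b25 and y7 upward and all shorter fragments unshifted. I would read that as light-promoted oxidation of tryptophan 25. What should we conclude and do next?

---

A gain of 15.995 Da matches one oxygen atom, so the questions are where it sits and when it arrived.

In a 31-residue peptide, b25 is the first N-terminal fragment to contain residue 25, while y7 covers residues 25 to 31 and is the first C-terminal fragment to contain it. With b24 and y6 unshifted, the two ladders independently bracket the same residue. Oxidation of the lipid or of another side chain would move those transitions, unless the lipid were attached at residue 25 itself, which is not the ordinary chemistry for a tryptophan. Complete ladders within 5 ppm leave no gap in which a neighbour could hide.

Could the oxygen have been added during handling or electrospray? Both can oxidise peptides, but the foil-wrapped samples pass through the same steps and give only 0.3%, against 9% after illumination. That thirtyfold difference is not plausibly a shared analytical artefact, and the blanks and fresh reference cover carryover and starting impurity.

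Could fragmentation have misplaced it? Labile modifications can fall off or migrate on collision, but loss would give unshifted long fragments, and migration or a substantial mixture of sites would usually blur the transition. Neither fits a clean step at the same position from both ends. Tryptophan is also a well-known target of photo-oxidation, so the assignment makes chemical sense.

The spectra do not distinguish hydroxytryptophan from oxindolylalanine or other isomers, and they do not say whether the tryptophan absorbed the light itself or reacted with an oxidant generated nearby. Neither distinction is needed to locate the modification. Likewise, 9% is a share of the signal, which need not equal the molar share, but that does not affect the site or the direction of the effect.

On those results I would be highly confident in your reading. I would report light-promoted addition of one oxygen at tryptophan 25, run no further localisation experiments, and store the peptide protected from light.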